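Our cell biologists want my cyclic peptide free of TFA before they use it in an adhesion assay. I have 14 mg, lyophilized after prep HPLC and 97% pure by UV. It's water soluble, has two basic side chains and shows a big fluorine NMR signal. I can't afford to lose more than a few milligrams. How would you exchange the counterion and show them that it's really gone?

I'd convert it to the hydrochloride by lyophilizing from dilute HCl. Everything stays in one tube, so losses are tiny, and chloride suits cells.

- Set aside about 0.3 mg as a reference and dissolve the rest at 1 mg/mL in cold 5 to 10 mM HCl in a tared 50 mL polypropylene tube.
- Leave it for five minutes, freeze in liquid nitrogen and lyophilize. Secure a lint-free wipe over the mouth, since escaping powder is your likeliest loss, and use a good cold trap to protect the pump.
- Repeat twice, then lyophilize once or twice from water to remove excess acid.
- Check by LC-MS and HPLC that the peptide is unchanged.

Expect the weight to fall even with perfect recovery. For a peptide of 800 Da with two counterions, 14 mg becomes about 12 mg, so use the new salt's formula weight for stocks.

For proof, run fluorine NMR before and after, looking near −75.5 ppm. Dissolve a few milligrams in D2O in a new tube, with a calibrated coaxial insert containing trifluoroethanol so that you can recover the peptide uncontaminated. Allow about 20 to 30 seconds between scans. Also run a solvent blank and a sodium trifluoroacetate standard equivalent to 1% of the original TFA. If your signal is smaller than that standard's, you can report over 99% removal, which means less than about 2 µM TFA at 100 µM peptide. If it's larger, do another cycle, avoiding a lyophilizer that is drying anyone's TFA fractions.

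If the peptide is acid sensitive or the TFA persists, pass it through a small column of strong anion exchange resin in the acetate form, using 20 to 50 equivalents of capacity. Wash with water and lyophilize, accepting somewhat lower recovery.

Give the biologists the overlaid spectra and the upper limit for TFA at their top dose. A sodium trifluoroacetate control at that concentration should settle any remaining doubt.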